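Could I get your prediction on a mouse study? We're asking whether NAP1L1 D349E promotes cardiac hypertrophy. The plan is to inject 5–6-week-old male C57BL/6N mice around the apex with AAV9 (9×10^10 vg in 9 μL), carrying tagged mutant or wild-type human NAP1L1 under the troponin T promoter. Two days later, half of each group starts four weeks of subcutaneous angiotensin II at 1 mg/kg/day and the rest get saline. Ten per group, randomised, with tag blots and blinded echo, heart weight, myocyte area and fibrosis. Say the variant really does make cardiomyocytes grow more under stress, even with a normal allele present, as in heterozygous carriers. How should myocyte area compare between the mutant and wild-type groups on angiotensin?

AAV9 with the troponin T promoter expresses your construct in cardiomyocytes alongside endogenous Nap1l1, building up over one to two weeks, well within the infusion period. Could the background protein hide the effect? That would matter for a recessive variant, but yours acts with a normal allele present. Angiotensin and viral overexpression are shared by both groups, so with comparable tag blots they wouldn't explain a difference between them.

I'd expect larger myocytes in the mutant group than in the wild-type group on angiotensin, with both above their saline controls. The difference should be clearest in well-transduced myocardium near the apex, and smaller or absent on saline.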